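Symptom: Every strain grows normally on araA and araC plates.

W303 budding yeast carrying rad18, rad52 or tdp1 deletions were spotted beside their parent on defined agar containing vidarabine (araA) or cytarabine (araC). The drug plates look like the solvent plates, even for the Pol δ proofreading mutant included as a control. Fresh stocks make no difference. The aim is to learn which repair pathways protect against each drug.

Integrate human adenosine kinase (ADK) and human deoxycytidine kinase (DCK) into every strain. Both drugs need phosphorylation before they can affect replication, and yeast adds the first phosphate too poorly for repair defects to show. Use one construct at LEU2, with ADK between the TEF1 promoter and CYC1 terminator, and DCK between the ADH1 promoter and terminator.

Repair any ade2 or ura3 defect, then plate on defined medium without thiamine, adenine, uracil and leucine. Native uptake is adequate there. Pairing the transporter hENT1 with DCK alone would therefore waste a gene while risking weak activation of araA, a relatively poor DCK substrate.

Titrate each drug from about 10–20 μM on the engineered parent, the engineered proofreading mutant and a kinase-free control. Follow threefold spot dilutions for five days, and choose a dose that inhibits the mutant but spares the parent. Blot for both kinases before comparing deletions.

Add hENT1 if the response stays weak despite confirmed expression. Do not assume native uptake will also suffice on rich medium.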